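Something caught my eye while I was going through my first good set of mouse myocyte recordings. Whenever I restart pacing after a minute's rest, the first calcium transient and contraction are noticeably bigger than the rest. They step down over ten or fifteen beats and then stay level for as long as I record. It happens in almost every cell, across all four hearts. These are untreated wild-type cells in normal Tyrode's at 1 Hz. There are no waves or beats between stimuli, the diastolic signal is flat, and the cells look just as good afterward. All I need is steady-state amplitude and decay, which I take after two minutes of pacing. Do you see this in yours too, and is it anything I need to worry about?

This is normal post-rest potentiation, a familiar feature of mouse and rat myocytes, and it's nothing to worry about. During the pause, the sarcoplasmic reticulum retains or gains calcium while its release channels recover fully, so the first stimulus releases more than usual. Each large transient then drives extra calcium out of the cell, and the amplitude steps down until influx and efflux balance again.

Settling over ten or fifteen beats is typical. With a flat diastolic signal, no spontaneous activity and a stable plateau, your cells sound healthy, and two minutes of pacing puts you comfortably at steady state.

I'd keep your protocol and handle the measurements this way:

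1. Average about ten consecutive beats after the two minutes for amplitude and decay, using the same decay measure throughout.
2. If you interrupt pacing to refocus or change solutions, allow the same settling time so the large early beats stay out of the average.
3. Keep temperature, bath calcium and pacing rate consistent between hearts, since these affect the steady-state values you're comparing.

You can also leave the excitation shutter closed for most of the settling period to spare the dye. In your methods, simply say that cells were paced at 1 Hz for two minutes before measurement. The recordings you already have are fine to use.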